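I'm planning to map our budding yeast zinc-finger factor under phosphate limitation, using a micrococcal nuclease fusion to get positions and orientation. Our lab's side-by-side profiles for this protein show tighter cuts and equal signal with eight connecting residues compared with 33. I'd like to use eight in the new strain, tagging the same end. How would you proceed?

A tethered nuclease marks a site only if the fusion still cuts. Dropping 3×FLAG to leave eight residues normally changes little or, in bench experience, sometimes stops cleavage, hence the 33-residue default. Your own comparison, however, shows a benefit without signal loss for this very protein.

Give permeabilized cells 2 mM calcium for about 30 seconds at 30°C. Call sites against equally scaled free nuclear nuclease, and take orientation from any one-sided cutting around strand-aligned motifs. Confirm any later, poor-motif peaks by another assay. Build the eight-residue strain as you propose.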